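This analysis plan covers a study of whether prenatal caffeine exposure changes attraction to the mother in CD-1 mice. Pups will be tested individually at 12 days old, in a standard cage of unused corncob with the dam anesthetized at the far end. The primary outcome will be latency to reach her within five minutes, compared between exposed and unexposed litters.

The unused corncob could obscure a caffeine effect, since bench experience is that most 13-day-old C57BL/6J pups freeze on clean bedding. Our strain and age differ, so we will check first. In one session, unexposed littermates from several litters will be randomized to clean corncob or to 30 cc of their own soiled bedding in 100 cc of clean corncob, a workable mixture whose advantage is unproven. Immobility and approach to the dam will be scored separately over five minutes. We will adopt the mixture if it lessens freezing and omit it if pups approach well on both.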